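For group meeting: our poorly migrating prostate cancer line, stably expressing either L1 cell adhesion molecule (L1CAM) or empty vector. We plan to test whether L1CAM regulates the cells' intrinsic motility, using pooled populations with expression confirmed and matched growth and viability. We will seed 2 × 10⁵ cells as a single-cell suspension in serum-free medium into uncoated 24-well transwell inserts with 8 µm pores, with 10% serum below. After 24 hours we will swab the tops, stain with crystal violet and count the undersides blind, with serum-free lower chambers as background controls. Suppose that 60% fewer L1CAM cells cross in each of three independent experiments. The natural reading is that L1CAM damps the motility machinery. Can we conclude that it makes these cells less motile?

I have a reproducible 60% drop in crossing to explain. Matched growth and viability argue against there simply being fewer cells, pooled populations make a clonal quirk unlikely, and blind counting deals with scoring bias. The serum-free wells show background crossing, although in a poorly migrating line those counts may be too low to reveal much.

What must a cell do before it crosses? It has to settle, reach a pore and pull away from its neighbours. A 24-well insert has about 0.33 cm² of membrane, so we are seeding roughly 6 × 10⁵ cells per cm². If each rounded cell is 15 µm across, their combined footprint is about 0.35 cm². That covers the entire membrane before any spreading, so the single-cell suspension becomes a crowded layer as soon as it settles.

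That matters because L1CAM is an adhesion molecule that binds L1CAM on neighbouring cells. With 24 hours in contact and no matrix coating to favour attachment to the membrane, the expressing cells could form clusters or a cohesive sheet. Cells held together would pass less readily through 8 µm pores even with entirely normal motility machinery. I don't know that this happens here, but it predicts the same result in every repeat. The background wells cannot exclude it, and swabbing the tops removes the evidence.

Seeding fewer cells would reduce contact, but the count would still mix movement with attachment and pore passage. Intrinsic motility needs to be measured in cells that are not touching.

I would report only that L1CAM reduces transwell crossing under these conditions. Before calling the cells less motile, I would track both populations by time-lapse at sparse density on the same substrate and compare the speeds of isolated cells.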